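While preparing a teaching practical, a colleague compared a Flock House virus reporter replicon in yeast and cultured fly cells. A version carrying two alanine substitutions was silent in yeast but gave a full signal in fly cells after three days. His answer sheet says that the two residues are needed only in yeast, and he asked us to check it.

Sequence the replicon RNA from the fly cells first. Wildtype revertants can take over within days without spreading between cells, so the signal may not belong to the mutant. Run RT-PCR across both codons on DNA-free input, early and late RNA. At each altered base, divide the wildtype peak height by all peak heights combined. A rising value means that the residues matter in flies too, and calls for a repeat from a fresh, verified clone to check for contamination. The answer sheet should wait for those traces.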